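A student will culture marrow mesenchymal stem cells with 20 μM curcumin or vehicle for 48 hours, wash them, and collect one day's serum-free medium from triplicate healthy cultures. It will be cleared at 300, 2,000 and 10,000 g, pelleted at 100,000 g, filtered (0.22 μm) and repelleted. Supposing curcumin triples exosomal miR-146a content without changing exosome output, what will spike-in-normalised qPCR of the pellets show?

A spike-in added at lysis corrects for extraction and reverse transcription efficiency, so your student will be measuring the total miR-146a in each pellet. With exosome output unchanged and equal amounts of medium processed alike, that total should follow the content per exosome. Losses during filtration and repelleting will reduce yield, but should affect both arms similarly and cancel in the ratio.

The main thing that could distort this is miR-146a from broken cells pelleting alongside the exosomes. An unchanged background would have to supply half the control signal to reduce a threefold rise to twofold, whereas a 10% background would still leave 2.8-fold. Extra cell death with curcumin could push the ratio upwards instead. However, these cultures are healthy, the wash removes material accumulated during treatment, and the clearing spins and filter remove cells, apoptotic bodies and most larger fragments. Some small fragments will remain, but there is little reason to expect them to rival the exosomal signal.

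Serum from the growth medium could also contribute miRNA that the assay cannot distinguish from the cells' own. Washing and collecting without serum should make that a minor background, and most soluble protein-bound miRNA will stay in the supernatant over two ultracentrifugations.

You should therefore see about three times as much miR-146a in the curcumin pellets, corresponding to a spike-in-normalised Cq roughly 1.6 cycles lower, perhaps with slight compression from background. Have the student add the same amount of spike-in to each pellet after the lysis reagent and extract the same fraction of each preparation. The plan should report the increase as it stands.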